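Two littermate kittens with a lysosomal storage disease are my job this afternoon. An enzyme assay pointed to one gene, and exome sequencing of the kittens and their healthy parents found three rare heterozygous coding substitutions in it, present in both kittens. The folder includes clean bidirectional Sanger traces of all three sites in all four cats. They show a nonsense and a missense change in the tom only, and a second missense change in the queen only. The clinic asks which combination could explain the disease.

Can I simply require one variant from each parent? That rule goes wrong when a caller overlooks a parent's allele, typically next to a repeat. The offspring then share a variant that seems to come from nobody, and the true pair is thrown away. In that case I would hold on to the variant and look at the parents' reads.

Here every site has already been read independently in both parents, and each of the three variants has a clear source. There is no unassigned allele to recover, so I'll apply the ordinary segregation rule.

Both kittens received the tom's two changes on the single copy he passed to each. Those changes are therefore in cis and cannot account for a recessive disease by themselves. The queen's missense change lies on the other copy, in trans with both.

I'll report the paternal nonsense change with the maternal missense change as the leading pair, and note that the paternal missense change travels with the nonsense allele. Phase does not prove that the queen's allele is harmful, so the rest of my afternoon goes to its conservation, frequency and likely effect on the enzyme.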